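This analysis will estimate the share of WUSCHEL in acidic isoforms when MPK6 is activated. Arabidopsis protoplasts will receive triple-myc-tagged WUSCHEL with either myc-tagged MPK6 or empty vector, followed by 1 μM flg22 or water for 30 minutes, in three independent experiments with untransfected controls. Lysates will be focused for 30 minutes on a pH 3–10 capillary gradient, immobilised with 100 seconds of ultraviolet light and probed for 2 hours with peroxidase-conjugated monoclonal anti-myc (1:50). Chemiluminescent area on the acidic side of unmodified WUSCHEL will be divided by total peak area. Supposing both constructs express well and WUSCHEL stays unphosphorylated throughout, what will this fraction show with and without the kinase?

Isoelectric focusing separates proteins by charge, and the antibody then reveals everything carrying myc. Both WUSCHEL and MPK6 will therefore produce peaks. MPK6 is an acidic protein, with an isoelectric point of roughly 5 to 5.5, and will probably focus on the acidic side of tagged WUSCHEL, inside the window being counted.

Without the kinase construct, the fraction should be near zero, apart from any baseline charge variants, with water or flg22. With it, the fraction should rise substantially even though WUSCHEL is unphosphorylated, reaching roughly half if the two proteins give equal signals. Flg22 may shift the MPK6 peaks further as the kinase itself becomes phosphorylated, mimicking induced substrate modification. Untransfected controls contain neither tagged protein and will not expose this, and phosphatase treatment could mislead because it also shifts MPK6.

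As designed, the fraction cannot be read as WUSCHEL phosphorylation. We will move MPK6 to a different tag, such as HA, and run kinase-only samples with and without flg22 to confirm that the anti-myc signal belongs to WUSCHEL alone.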